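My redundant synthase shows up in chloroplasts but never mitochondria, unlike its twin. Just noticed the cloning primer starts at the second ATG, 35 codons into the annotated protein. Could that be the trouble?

Yes, that's the likeliest cause. Those 35 codons could hold the mitochondrial targeting information, with the remainder still working as a chloroplast transit peptide. Some plant genes use two starts in just this way.

1. Compare both versions in TargetP and align them with the twin. An extension rich in arginine and serine, with few acidic residues, is encouraging. Check RNA-seq coverage or use 5′ RACE to confirm that transcripts include the first ATG.
2. Reclone from the first ATG, keeping the native 5′ UTR and a C-terminal tag. A strong vector-supplied start context can distort the ratio of the two forms.
3. Make a second version with the downstream ATG changed to a leucine or isoleucine codon, to test the long form alone.
4. Image both beside your current clone and the twin, using a mitochondrial marker. Protoplasts or infiltrated leaves will answer this within days of cloning.

If only the forced long form reaches mitochondria, the signal works but that start may be little used. If neither does, look for a faint pool by blotting purified mitochondria, with a plastid contamination control. If yours is the weaker gene and you're using its own promoter, also try a strong promoter, and image the native-promoter fusion in the twin's knockout beside wild type, since an abundant paralog can sometimes hide a location. The enzyme may also really be chloroplast-only, since redundancy with its twin needn't extend to both organelles.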